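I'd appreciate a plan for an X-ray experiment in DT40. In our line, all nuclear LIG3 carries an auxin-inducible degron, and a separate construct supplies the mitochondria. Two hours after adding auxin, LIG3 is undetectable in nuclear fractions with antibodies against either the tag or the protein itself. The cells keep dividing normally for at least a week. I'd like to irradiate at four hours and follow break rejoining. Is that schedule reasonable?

Go ahead at four hours, using your western as the evidence of depletion.

Timing needs more care when the LIG3 gene is conditionally deleted. There, the band remains after ligation has failed on days 2 to 3, and waiting for it to clear runs into apoptosis. People then schedule by whole-cell plasmid joining, a reaction dominated by LIG3. Your nuclear protein is already gone at two hours and the cells stay healthy, so that difficulty does not arise. Whole-cell extracts would also contain your mitochondrial enzyme.

Split one culture between auxin and vehicle, and give untagged cells the same treatments to reveal any effect of auxin itself. Irradiate them together, keep auxin present during recovery, and collect samples immediately and over the next several hours. Plot the remaining breaks relative to each culture's initial damage, using independent repeats.

Rejoining may well be normal, since LIG4 handles most double-strand breaks and LIG1 can support the alternative route. Results on LIG3 depletion are not uniform between groups, so check yours by blotting an aliquot from each run beside diluted control, which also shows how small a remnant you could detect.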